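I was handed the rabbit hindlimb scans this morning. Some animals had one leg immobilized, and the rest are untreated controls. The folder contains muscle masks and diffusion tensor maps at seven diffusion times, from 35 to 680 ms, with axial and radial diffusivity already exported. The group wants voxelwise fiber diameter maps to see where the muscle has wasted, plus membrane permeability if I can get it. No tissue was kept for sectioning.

I can describe the radial curves with the random permeable barrier model, which has free diffusivity D0, membrane time scale τ and membrane density ζ. Different τ and ζ pairs produce almost the same curve, so single voxels will need constraints.

The choice that matters most is D0. My instinct is to substitute axial diffusivity (AD), but that is probably too high. The model would see extra restriction, lower τ and raise ζ, giving me thin, leaky fibers that I could mistake for wasting. Bounding τ would leave most of that diameter error. Guessing low is no safer, since it inflates diameter even more sharply.

First, I will average radial diffusivity across a large muscle region at each time in every rabbit, and fit all three parameters freely.

Second, I will divide each fitted D0 by mean AD above 50 ms. Healthy human legs give roughly 0.9, with D0 near 1.6 µm²/ms, but that rests on one scanner and no histology. I need my own ratio, checked in both groups.

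Third, I will fix each animal's D0 at the cohort ratio times its mean AD, and bracket τ around my regional estimates. The human range of 350–750 ms may not transfer.

Fourth, I will generate 100 random dictionaries of 1,000 curves each, with ζ between 0.1 and 3 and independent noise at our measured level. Each voxel gets the median of its best matches, and diameter follows from 2√(D0·τ)/ζ.

Then come the checks. Random parameters already give diameters of mostly 25–100 µm, so I must compare my histograms with such draws. I will rerun with D0 moved by ±10%. If τ crowds its lower bound, D0 is probably too high, and crowding at the upper bound suggests the reverse. Smooth maps can still be wrong, so the regional free fits stay as a cross-check.

I will compare groups on diameter, trusting rankings more than absolute sizes. Permeability, √(D0/(4τ)), would mostly echo my settings, so I will not interpret it physiologically.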